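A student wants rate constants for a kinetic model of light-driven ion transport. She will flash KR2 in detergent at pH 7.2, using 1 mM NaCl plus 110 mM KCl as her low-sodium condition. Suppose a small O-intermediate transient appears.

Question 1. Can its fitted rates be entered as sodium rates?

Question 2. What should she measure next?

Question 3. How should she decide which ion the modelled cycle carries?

Potassium outnumbers sodium 110 to one in this cuvette.

Answer 1. Not on this evidence. Under these conditions KCl brings out a small O signal that is otherwise barely visible, so she could credit the wrong ion.

Answer 2. Because findings vary among laboratories, she should test her own protein with and without KCl, matching sodium, pH, protein concentration and flash energy. The difference is the KCl-dependent signal.

Answer 3. O cannot identify the ion. She should assign it from transport measurements, using voltage clamp of membrane-targeted eKR2 with varied intracellular ions.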